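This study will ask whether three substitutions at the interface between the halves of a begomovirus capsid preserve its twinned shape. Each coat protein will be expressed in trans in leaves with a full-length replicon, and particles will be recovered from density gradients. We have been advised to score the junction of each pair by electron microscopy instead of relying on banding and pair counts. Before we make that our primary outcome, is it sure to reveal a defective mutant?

Yes, junction scoring reveals a loss of geminates, provided the wild-type control shows them. It does not tell us whether they failed to assemble or were too weak to survive preparation.

Rationale. In this expression system, interface mutants can band like wild type and make abundant doubles, meaning two adjacent isometric shells, with no detectable geminates. Wild type also makes many doubles alongside its geminates. Density mainly reflects protein and nucleic acid composition, so neither the band nor the number of pairs establishes shape. The loss is known for R48A and M59D of Ageratum yellow vein virus, and we will treat pairs from our substitutions as either form until inspected.

Preparation. Wild type and all three mutants will be processed identically, and their peak fractions dialysed. We will adsorb 10 μL to glow-discharged formvar/carbon grids for 5 minutes, give three water washes of 15–20 seconds each, and stain for 15 seconds in 2% uranyl acetate. Grids will be blotted, air dried and imaged.

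Primary outcome. Micrographs will be coded before scoring. A pair will qualify as geminate only when a straight line divides its halves across their full width. For each sample, we will report qualifying pairs as a fraction of all pairs examined.

Control requirement. We expect both geminates and doubles in wild type. Should neither wild type nor mutant show qualifying junctions, we will troubleshoot the preparation before interpreting that batch.

Decision. A mutant that shows qualifying junctions will be reported by their frequency relative to wild type. A mutant that lacks them while its control has them will be classed as having an interface defect, however normal its gradient and however plentiful its pairs.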